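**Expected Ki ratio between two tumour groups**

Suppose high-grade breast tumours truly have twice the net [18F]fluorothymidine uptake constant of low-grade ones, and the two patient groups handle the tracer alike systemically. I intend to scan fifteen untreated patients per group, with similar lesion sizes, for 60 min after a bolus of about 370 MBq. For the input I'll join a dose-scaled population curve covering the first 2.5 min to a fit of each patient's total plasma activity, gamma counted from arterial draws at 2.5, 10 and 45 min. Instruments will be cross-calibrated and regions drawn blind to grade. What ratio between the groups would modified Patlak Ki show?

Patlak Ki measures tumour trapping relative to the tracer supplied by plasma, so overstating the input lowers Ki. Gamma counting includes both intact fluorothymidine and its main metabolite, a glucuronide that tumours do not appreciably trap. This metabolite builds up gradually, to roughly a quarter of plasma activity by an hour, and makes up less of the integrated input because early activity is almost all parent. Using total counts should therefore lower Ki by roughly 10–25%.

To alter the ratio appreciably, that bias would have to differ between grades. Your groups handle the tracer alike systemically, so both have their Ki multiplied by nearly the same factor, which cancels on division. Any bias from the population curve and three-sample fit is likewise shared. For illustration, true values of 0.040 and 0.020 mL/min/mL, each underestimated by 20%, become 0.032 and 0.016.

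You should see a high-grade to low-grade ratio of about 2, with ordinary sampling scatter from having fifteen patients per group.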